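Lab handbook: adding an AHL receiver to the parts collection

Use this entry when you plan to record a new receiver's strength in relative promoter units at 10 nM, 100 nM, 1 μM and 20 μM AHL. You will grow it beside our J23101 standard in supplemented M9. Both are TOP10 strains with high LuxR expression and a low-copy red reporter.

1. Add AHL to the receiver only, and plain solvent to the standard. LuxR with AHL represses J23101, so dosing both overstates strength four- to fivefold at 20 μM, and by less at the lower doses.
2. Average S = (dF/dt)/OD during exponential growth, using blank-corrected fluorescence F and optical density OD. This estimates reporter production per cell.
3. Divide all four receiver values by the solvent-only standard's S, so that they share one scale. File these ratios, noting that the standard carried LuxR and received no AHL.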